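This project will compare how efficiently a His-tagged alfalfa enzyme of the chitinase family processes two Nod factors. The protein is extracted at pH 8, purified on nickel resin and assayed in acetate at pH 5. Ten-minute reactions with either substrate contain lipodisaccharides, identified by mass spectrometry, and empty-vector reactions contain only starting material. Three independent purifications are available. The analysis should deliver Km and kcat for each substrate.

We will retain the existing purification and acetate assay. Those conditions become suspect when a chitinase digests chitin oligomers but appears to leave Nod factors untouched. Such a negative calls for extraction at pH 7.5, immediate glycerol addition and neutralisation, and a fresh assay at pH 7. Here both Nod factors already yield identified products at pH 5, so there is no negative result to investigate.

For each substrate, we will measure initial rates at concentrations spanning Km, choosing incubation times that keep conversion below 25%. Reactions will be stopped with an equal volume of n-butanol. The upper phase will be dried, taken up in DMSO and quantified by C18 chromatography. Every series will include the empty-vector control.

We will fit v = Vmax[S]/(Km + [S]) separately for each purification and calculate kcat = Vmax/[E], using molar enzyme concentration derived from a gel with BSA standards. Because preparations can vary widely, we will report means and standard deviations across all three. Substrates will be compared by kcat/Km, with the values stated as applying at pH 5.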